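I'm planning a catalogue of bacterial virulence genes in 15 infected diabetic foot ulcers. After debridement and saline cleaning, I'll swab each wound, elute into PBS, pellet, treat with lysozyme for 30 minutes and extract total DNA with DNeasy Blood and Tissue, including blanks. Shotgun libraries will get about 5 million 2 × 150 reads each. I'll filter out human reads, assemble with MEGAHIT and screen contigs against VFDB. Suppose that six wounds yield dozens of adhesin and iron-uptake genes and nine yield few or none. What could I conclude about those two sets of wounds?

I'll follow a bacterial gene from the wound to the table. Debridement and saline remove much of the surface growth, so the swab collects the remaining bacteria along with blood, neutrophils and tissue cells. Pelleting keeps the human cells too, and each holds roughly a thousand to two thousand times as much DNA as a bacterium.

At lysis I lose more. Staphylococcus aureus resists lysozyme, so some of its DNA will stay in unbroken cells while human DNA is released readily. That selectively depletes a likely major source of adhesin and iron-uptake genes, and blanks won't show it.

Next, the library samples whatever DNA is present. I'd expect roughly 90% to over 99% to be human, varying between wounds, and filtering cannot recover that sequencing effort. Five million read pairs give 1.5 Gb. At 90% human, a 3 Mb organism making up a fifth of the bacterial DNA gets about tenfold coverage and assembles reasonably. At 99%, it gets about onefold, and most of its genes never reach usable contigs. Ordinary variation in host content is therefore enough to turn dozens of hits into none with identical bacteria.

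Finally, VFDB favours well-studied pathogens, so even well-assembled anaerobes may return few matches.

I could conclude that the detected genes are present in the six wounds, but not that the other nine lack them or harbour less virulent bacteria. The likeliest explanation for the split is bacterial sequencing depth. I'd plot hits against non-human reads, check recovery of single-copy bacterial genes, map reads directly to VFDB and subsample the six to the others' depth, marking poorly covered wounds as undetermined. Before committing the samples, I'd pilot the host fraction, add lysostaphin or bead beating, and use host depletion or deeper sequencing as needed.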